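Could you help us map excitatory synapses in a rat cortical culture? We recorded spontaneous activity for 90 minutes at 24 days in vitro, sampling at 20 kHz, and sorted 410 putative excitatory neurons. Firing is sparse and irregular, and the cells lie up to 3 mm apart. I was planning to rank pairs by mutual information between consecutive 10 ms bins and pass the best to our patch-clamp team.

That ranking could send your colleagues after many unconnected cells. Mutual information is also high when a spike predicts silence, and these anticorrelated pairs can crowd the top even among excitatory neurons. Transfer entropy has the same weakness.

1. Settle the lag first. Your timing is precise and delays probably vary, so real synapses could look negative at one fixed lag. Scan lags with roughly 1 ms bins and use each pair's cross-correlation peak.

2. Binarize the trains and tabulate source against lagged target, with 1 meaning a spike. Multiply each score by the sign of n11·n00 − n10·n01, where n counts each combination.

3. Plot unsigned scores against lagged correlation, report the tail's negative fraction, and keep only positive pairs. This matters most: if negatives are abundant, it can give severalfold more connections at the same precision. Rejected pairs do not establish inhibition.

4. Raise the remaining scores to the power that minimizes their skewness.

5. Calculate background as the source's mean outgoing score times the target's mean incoming score, leaving out the pair itself. Regress scores on background and keep the residuals. Expect a smaller gain here.

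6. Multiply the standard deviations of the source's outgoing and target's incoming residuals to get v. Divide each residual by sqrt(max(v, median v)).

7. Simulate cultures like yours, compare widths, lags and thresholds, and count connections at, say, 80% precision after each step. Judge recovery against synapses whose target ever fired within the scored window. These corrections rest on one family of models and are untested with lag scanning, so this check is essential.

You can also sum several corrected, commonly scaled measures, fitting weights at your bin width and testing on separate simulations. Compare reciprocity or clustering only at matched edge density. Inhibitory and unused synapses will be missed, and your survivors remain candidates until patched.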